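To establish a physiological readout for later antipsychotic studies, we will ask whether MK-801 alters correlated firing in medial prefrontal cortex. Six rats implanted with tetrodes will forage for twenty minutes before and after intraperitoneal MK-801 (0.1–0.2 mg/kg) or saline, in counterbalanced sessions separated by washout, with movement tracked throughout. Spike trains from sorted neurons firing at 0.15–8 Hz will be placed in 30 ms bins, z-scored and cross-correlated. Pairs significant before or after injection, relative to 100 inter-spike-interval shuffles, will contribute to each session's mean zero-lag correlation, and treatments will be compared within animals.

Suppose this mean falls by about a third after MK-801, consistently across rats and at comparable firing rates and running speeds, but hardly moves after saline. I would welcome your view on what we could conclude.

Let's follow the rat. It forages, is picked up and injected, and returns to the arena briefly aroused and a little less hungry than when it started. All of that also happens with saline, where the correlation barely moves. Meanwhile, MK-801 enters the brain, with effects building over roughly ten to thirty minutes and lasting well beyond the recording. If we start immediately, our twenty minutes include some weakly drugged time. That would dilute the effect, so we may be underestimating the plateau, but it would not create a fall.

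Now we take a pair of neurons. They could share fewer bins simply because they fire less or because the rat moves differently. To lose a third of the correlation that way, we would need a substantial change in rate or behaviour, yet rates and speeds are comparable. The pair can also share slow fluctuations, which interval shuffling largely destroys and therefore allows to count as significant. Our measure thus includes slow co-modulation as well as coincidence within 30 ms, and the width of the correlogram peak will tell us which has changed.

Finally, we ask how the pair enters our average. Choosing only pairs significant at baseline would produce a fall through regression to the mean. Here we admit pairs significant in either period, so following that same set across both is symmetric, and saline undergoes the same selection without falling.

We can conclude that systemic MK-801 reduces mean zero-lag correlation among the sampled, significantly correlated prefrontal pairs by about a third in this window, and that gross changes in rate or speed do not explain it. That is a reasonable readout to take into antipsychotic studies. Whether the drug acts locally, and whether reversing the effect predicts clinical benefit, remain separate questions.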